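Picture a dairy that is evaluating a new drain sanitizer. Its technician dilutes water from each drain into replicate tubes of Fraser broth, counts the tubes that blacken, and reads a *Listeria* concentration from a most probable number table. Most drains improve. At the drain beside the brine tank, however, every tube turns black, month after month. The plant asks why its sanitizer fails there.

Remember that blackening shows only esculin hydrolysis, which some enterococci also manage in this broth. A resident population can blacken one drain's whole series while the next drain's tubes contain real *Listeria*. Sterile blanks won't reveal that.

So before discarding any series, randomly choose black tubes across its dilutions and run *Listeria*-specific PCR under BSL-2 containment. If all confirm, report the estimate and number tested. If any fails, test every positive and recalculate from confirmed tubes. Only then judge the sanitizer, because false positives alone don't prove a drain clean.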